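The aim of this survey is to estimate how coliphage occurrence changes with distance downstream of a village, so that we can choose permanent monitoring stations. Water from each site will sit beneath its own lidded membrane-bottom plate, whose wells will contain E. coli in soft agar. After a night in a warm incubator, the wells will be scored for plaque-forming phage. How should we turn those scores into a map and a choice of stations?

The usual first move would be to code every plaque-free site as zero and regress detection on distance. Those zeros could be false. With lambda on E. coli overnight at 37 °C, loosely lidded soft agar yields no phage, although film-sealed soft agar does. The same loss in river phages would make us drop sites that contain them.

We will therefore use adhesive PCR film by default and record each plate's cover. Confirmed positives from lidded plates will count as detections. Lidded negatives will be coded as unresolved and repeated under film, and lidded titres will not be used to rank sites.

Before sampling, we will test our strain and incubation with a half-sealed, half-lidded plate over a known phage at 10^6 PFU/mL. Each half will carry replicate wells of host in broth, host in 0.5% agar and host-free medium. Only titres above the host-free level will count as enrichment, as diffusion also supplies phage. Lids will be acceptable if they match or beat film after allowing for volume loss.

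We will fit the distance model and choose stations once the unresolved sites have been retested.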